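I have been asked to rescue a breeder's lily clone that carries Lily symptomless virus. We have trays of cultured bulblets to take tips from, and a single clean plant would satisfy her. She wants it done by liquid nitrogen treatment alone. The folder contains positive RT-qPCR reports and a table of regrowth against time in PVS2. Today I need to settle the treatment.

I should prolong the PVS2 step until only about 3–5% of frozen tips grow into shoots. The best time in the table probably shelters infected cells beside the meristem. A shorter or somewhat longer time would likely cost me shoots without removing a stubborn virus, and even the extreme soak needs the freeze afterward. I will locate that low tail with a pilot, then treat several hundred tips there. Since I am borrowing a thinly supported target from potato, I will test each lily and retest negatives after greenhouse growth.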